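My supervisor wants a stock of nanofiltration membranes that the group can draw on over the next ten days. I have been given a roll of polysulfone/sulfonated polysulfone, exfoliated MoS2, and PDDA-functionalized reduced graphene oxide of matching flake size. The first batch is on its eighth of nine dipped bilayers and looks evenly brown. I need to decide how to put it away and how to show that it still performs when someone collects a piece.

An even color now tells me little about whether the film will stay on. Electrostatic attraction may be too weak to hold a never-dried coating on this support, so going directly into storage water could leave me with brown skins floating in the box.

I will finish the last rinse, dry the batch for 10 minutes at 60 °C, and then immerse it. Presumably this brings the film into closer contact with the support. I need a timer, because a fully dried support loses its permeability. Stopping early should cost only around a fifth, since the graphene sheets act as spacers against MoS2 restacking.

Support for this step is visual and limited to one drying condition, so I will soak an undried piece alongside and compare them for bare spots. I will also calculate volume/(area × time × pressure) for coated and bare pieces, dried and undried. Any loss beyond the bare support's would suggest restacking. Good flow cannot prove coverage, so steady-state polyethylene glycol rejection today and on day ten will be my acceptance test.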